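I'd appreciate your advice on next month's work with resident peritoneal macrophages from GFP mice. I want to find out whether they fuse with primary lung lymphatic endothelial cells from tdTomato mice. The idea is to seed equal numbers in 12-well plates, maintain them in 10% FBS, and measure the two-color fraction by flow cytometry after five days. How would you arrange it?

Add a serum-free arm. Serum keeps this signal low when RAW264.7 macrophages meet one rat lymphatic line, and your primary cells might behave similarly.

After overnight attachment in serum, rinse well. Compare five days in 10% FBS with five in serum-free, low-glucose DMEM plus 1% BSA (low-endotoxin, fatty-acid-free), including endothelial-only wells in each. Count surviving endothelial and two-color cells, then image the latter, since death and engulfment can imitate fusion. Choose BSA if two-color numbers increase and most such cells have several intact nuclei within a cytoplasm carrying both labels.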